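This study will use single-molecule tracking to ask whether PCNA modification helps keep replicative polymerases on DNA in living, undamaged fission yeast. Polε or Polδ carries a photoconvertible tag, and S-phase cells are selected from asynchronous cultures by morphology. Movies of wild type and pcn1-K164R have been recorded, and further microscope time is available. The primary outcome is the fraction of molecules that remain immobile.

We will extend imaging to rad18Δ, pli1Δ and rad18Δ K164R before drawing any conclusion about modification. The existing pair cannot separate lost modification from a weakened clamp. K164R is probably partly defective, as neither ligase deletion reproduces its lower bound Polε, and rad18Δ lacks its marked bulk slowing.

Bound fractions will be estimated per independent culture at comparable S-phase stages. For each polymerase, a reduction will count as ubiquitylation-dependent only if it occurs in both rad18Δ and K164R and is no greater in the double. The pli1Δ strain will test SUMOylation. A reduction unique to K164R will be reported as an allele effect, noting that redundant modifications remain untested.

Follow-up work will use rad18Δ to look for the subtler expected changes, namely less loaded PCNA in late S phase, more single-stranded gaps and delayed late-replicating regions. Reduced Polδ binding may be detectable only under hydroxyurea, which would not establish it in undamaged cells.

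Because laboratories report differing outcomes, we will check these expectations in independent isolates and verify ubiquitylation loss in denaturing extracts.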